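## Two enzyme losses raise anhydro-tetrapeptide

When you profile soluble muropeptides to assign a cell wall enzyme's function, more anhydro-tetrapeptide and less anhydro-tripeptide usually suggests a missing cytoplasmic L,D-carboxypeptidase. In *Acinetobacter baumannii*, losing the periplasmic L,D-transpeptidase produces that pattern too.

In this species, deleting either the carboxypeptidase gene *elsL* or the transpeptidase gene *ldtAb* raises cellular anhydro-tetrapeptide, which is undetectable in wild type. Anhydro-tripeptide falls without LdtAb, remains detectable without ElsL, and is undetectable without both.

Without ElsL, tetrapeptide builds up because imported fragments go untrimmed in the cytoplasm. Without LdtAb, the likely reason is that fragments inherit the composition of a wall that lacks tripeptide stems.

These patterns hold for strain ATCC 17978 in LB at 37°C, with soluble fragments taken in log phase and walls from overnight cultures. Whether they hold in other strains, conditions or species isn't established.

## Separating failed trimming from altered cross-linking

**Measure UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide.** Use the same extract and mass spectrometer as for the anhydromuropeptides. Without ElsL, the tetrapeptide precursor is abundant and the pentapeptide falls. In wild type and the *ldtAb* mutant, the tetrapeptide precursor is undetectable. This separates the mutants whatever causes the transpeptidase mutant's shift.

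**Profile the wall itself.** Purify sacculi, digest them with muramidase and compare them with wild type. Without LdtAb, the wall lacks 3-3 cross-links and tripeptide stems. Without ElsL, it has more of both but less total cross-linking. Support the profile with fluorescent D-amino acid labeling, since only the *ldtAb* mutant loses side-wall signal. These measurements identify the transpeptidase but do not by themselves prove a carboxypeptidase.

**Block import to test for a cytoplasmic step.** Delete the muropeptide permease gene *ampG* in your mutant and compare that strain with the *ampG* deletion alone. With import blocked, losing ElsL no longer changes anhydro-tetrapeptide in cells or supernatant. Deleting *ampG* also drops the tetrapeptide precursor below the pentapeptide in strains lacking ElsL. Whether a transpeptidase mutant's shift persists with import blocked isn't established, so don't rely on this comparison alone to tell the two apart.

## Choosing which reaction to pursue

Start by searching your mutant and wild-type spectra for UDP-MurNAc-tetrapeptide, using the pentapeptide as a detection control. If the tetrapeptide precursor accumulates, the usual reading is still the right one to follow, so block import and test the purified enzyme for carboxypeptidase activity. If anhydro-tetrapeptide rises without that precursor, profile the wall before assigning a reaction.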